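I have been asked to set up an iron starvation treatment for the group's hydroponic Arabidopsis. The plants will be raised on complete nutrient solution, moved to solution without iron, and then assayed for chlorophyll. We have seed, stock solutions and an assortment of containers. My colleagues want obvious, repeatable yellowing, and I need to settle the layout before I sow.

My first thought is to fill each container with plants so that they use up stray iron quickly. That would probably give me greener leaves. Starved roots induce IRT1, which admits manganese and zinc along with iron, and NRAMP1, which admits manganese. The accumulating metals appear to cause part of the yellowing, and crowded plants each get less of them.

So I need to budget each metal as concentration × volume ÷ plant number. I will give each plant 400 ml and replicate with more containers. If space runs out, 100 ml each should still give clear symptoms, provided every treatment gets the same.

Only iron comes out of the recipe. Manganese and zinc stay at normal Hoagland strength, and sulphate stays sufficient, since sulphur shortage can also soften chlorosis. I will renew all containers on one schedule, because skipping changes might run down those metals too.

The size of the effect here is unknown, so I will first pilot a few densities, measuring chlorophyll in young leaves against equally spaced iron-fed controls.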